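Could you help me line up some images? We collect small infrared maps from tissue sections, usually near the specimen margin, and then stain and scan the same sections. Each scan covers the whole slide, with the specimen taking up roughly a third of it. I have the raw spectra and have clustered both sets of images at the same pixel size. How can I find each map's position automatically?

Two thirds of each scan is glass. Plain mutual information (MI) rewards tissue landing consistently on glass, even when background is labeled separately, so partly empty windows can beat the right one. Mark background in both images, using raw absorbance for the maps, and recluster the foreground. Then maximize restricted mutual information, MI + m·log(1−α) + b·log(1 + αm/b), where b is the fraction of shared background and m the fraction pairing tissue with background. Start with α = 0.25, keep one log base, and omit the last term if b = 0. This discourages mismatched background while letting tissue clusters correspond freely.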